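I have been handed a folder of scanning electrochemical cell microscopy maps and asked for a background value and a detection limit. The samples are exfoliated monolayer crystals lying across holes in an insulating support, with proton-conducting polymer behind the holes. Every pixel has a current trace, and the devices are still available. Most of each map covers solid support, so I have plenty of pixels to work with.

My first thought is to pool everything outside the holes, but that assumes none of it can reach the polymer. These crystals pass protons, and a wrinkle leaves a cavity underneath. If the cavity meets a hole, protons can cross the sheet and follow it, probably through trapped water. Pooling would put real signal into my background and raise my detection limit.

So I need atomic force microscopy height and adhesion maps of the finished devices, since polymer coating creates wrinkles. I will look for ridges a few nanometres high and follow each beyond the current map, because a neighbouring hole could feed it. Then I will overlay the settled currents and calculate the background mean and scatter only from flat supported pixels, more than a meniscus width from ridges and rims.

Active lines that lead to holes get their own category. Activity without a connection gets checked for leakage or damage. This route has been seen in very few wrinkles, all in monolayer boron nitride, so my overlays must show whether it operates here.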